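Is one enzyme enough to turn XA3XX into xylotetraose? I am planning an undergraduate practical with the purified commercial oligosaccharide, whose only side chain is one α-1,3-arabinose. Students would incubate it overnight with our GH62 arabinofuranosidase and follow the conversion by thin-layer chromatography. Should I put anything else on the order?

Use the GH62 by itself. A second enzyme, GH51, earns its place when an arabinose has a decorated xylose immediately beside it, as when two arabinoses sit on consecutive residues. At least one GH62 fails on such grass xylan fragments, although labs disagree and anyone using those substrates should test their own enzyme. Your molecule has just one side chain, so there is no neighbour to consider. Have the students run the overnight digest as planned and spot it beside untreated substrate and a xylotetraose standard.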